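Dear colleague,

A rice leaf, briefly fixed and soaked in clearing solution, turns transparent, yet its fluorescent reporter can fade, possibly because the fixative never penetrated well. Cells that glowed in life are then counted as negative.

Likewise, the chelator EDTA, used to remove part of ATP synthase from cyanobacterial membranes, also pulls off their light-harvesting antennae, so rates in dim light understate what the membranes can do. Both preparations take away more than was intended.

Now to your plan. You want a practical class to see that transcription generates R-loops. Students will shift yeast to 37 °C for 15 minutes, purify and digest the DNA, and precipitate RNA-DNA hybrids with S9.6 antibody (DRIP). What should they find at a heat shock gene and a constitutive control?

Your signal must also endure processing, which spares sturdy structures and sheds delicate ones. Extraction is your clearing bath, and the induced hybrids are probably your loose antennae. The control may work while the heat shock gene stays blank, persuading the class that induction makes no R-loops.

DRIP can miss these hybrids entirely, though few loci have been examined. Antennae can be added back, but hybrids need catching in the cell. Use yeast expressing FLAG-tagged RNase H1, which binds them. Before pelleting, fix with 1% formaldehyde for 10 minutes at culture temperature, then lyse, sonicate and precipitate with anti-FLAG. Have the class look for signal above uninduced cells, a heated empty-vector strain and an intergenic site.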